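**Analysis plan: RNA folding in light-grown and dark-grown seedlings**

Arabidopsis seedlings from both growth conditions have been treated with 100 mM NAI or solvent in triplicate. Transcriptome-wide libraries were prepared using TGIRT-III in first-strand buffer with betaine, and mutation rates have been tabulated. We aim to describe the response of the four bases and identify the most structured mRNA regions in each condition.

We provisionally predict that adenine will show the smallest mutation increase with this reagent and enzyme, although other SHAPE protocols place it among the strongest. Joint normalization could therefore overstate structure in A-rich regions. Because supporting evidence is sparse, we will first divide adenine's mean treated-minus-control rate by that of the other bases in every replicate. We will repeat this at accessible, unpaired rRNA positions to distinguish assay weakness from pairing. A region will be called structured only if its reactivity remains low after adenines are removed.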